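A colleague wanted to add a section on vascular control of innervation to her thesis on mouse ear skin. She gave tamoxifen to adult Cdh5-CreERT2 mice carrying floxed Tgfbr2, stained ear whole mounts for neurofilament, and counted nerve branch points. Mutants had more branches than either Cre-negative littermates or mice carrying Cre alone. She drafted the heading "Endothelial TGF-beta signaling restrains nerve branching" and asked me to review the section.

That heading would credit vessels with an effect that could originate in the nerve's own sheath. Skin perineurial cells express VE-cadherin, more weakly than endothelium but enough for Cdh5-CreERT2 to recombine them, and losing a receptor there can alter branching. Both of her controls leave the gene intact in both cell types, so neither locates the effect. I recommended four steps.

First, cross in a sensitive reporter and repeat her exact induction. The evidence comes from juvenile back skin, so adult ear needs its own check. She should stain thick sections for CD31, neurofilament and S100β, then search single confocal planes for labeled, CD31-negative tubes enclosing axons and Schwann cells. Bundles of more than five fibers are the place to look, since the thinnest nerves seldom have this sheath. Tubular shape and VE-cadherin staining cannot identify a vessel.

Second, measure Tgfbr2 expression and loss in cells sorted on the reporter, because CD31 selection would discard the sheath. Perineurial cells carry Krt19, Slc2a1, Itgb4 and Perp without Pecam1. Any labeled Schwann or mural cells need checking too. If these populations lack the transcript or retain the gene, her interpretation becomes much safer.

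Third, and most important if they lose it, repeat the deletion with Krt19-CreERT, which reaches perineurium and spares skin vessels. Labeling is sparse, so she should count branch points per labeled nerve structure against reporter-bearing controls. Hair cycle stages must match because nerves remodel with the cycle, and follicle shape and cycling need inspection because this driver also targets follicles. Extra branching would support a perineurial role, while no change could simply reflect too little deletion. The functional precedent is thin and concerns Alk1, so it predicts no direction for her gene. An endothelial claim would need a driver verified to spare perineurium.

Fourth, she should write for now that Tgfbr2 is required in Cdh5-expressing cells, with endothelial and perineurial contributions unresolved.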